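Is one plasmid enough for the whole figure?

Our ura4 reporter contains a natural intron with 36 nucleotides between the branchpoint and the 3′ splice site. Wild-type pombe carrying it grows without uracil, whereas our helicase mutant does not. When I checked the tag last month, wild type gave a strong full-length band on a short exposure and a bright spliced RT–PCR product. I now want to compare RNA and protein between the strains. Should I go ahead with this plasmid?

Yes, use it. A reporter chosen on plates causes trouble when wild type splices just enough to grow but too little to give a band, leaving no room to see a decrease. Your wild type already gives strong spliced RNA and full-length protein signals, so that concern does not apply, whatever the spacing. Grow independent transformants of both strains with uracil, maintaining selection for the plasmid's other marker. Run the RT–PCR and western side by side with your usual loading controls, avoid saturation, and compare the normalized signals.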